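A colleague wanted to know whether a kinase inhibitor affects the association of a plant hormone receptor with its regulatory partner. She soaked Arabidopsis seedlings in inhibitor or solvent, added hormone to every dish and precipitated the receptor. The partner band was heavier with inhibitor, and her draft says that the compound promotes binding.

That conclusion is premature, because the hormone may normally eject the partner. In fibroblasts overexpressing KSR1, EGF rapidly ejects calmodulin from that scaffold, and CGS9343B prevents this without raising resting binding. Such differences can outlast extraction and precipitation, although this narrow precedent cannot predict what seedlings do. She should follow a hormone-only time course, then test solvent and inhibitor with and without hormone, dividing partner signal by recovered receptor. Matching resting ratios, with a drop only in solvent, would mean that the compound prevents release.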